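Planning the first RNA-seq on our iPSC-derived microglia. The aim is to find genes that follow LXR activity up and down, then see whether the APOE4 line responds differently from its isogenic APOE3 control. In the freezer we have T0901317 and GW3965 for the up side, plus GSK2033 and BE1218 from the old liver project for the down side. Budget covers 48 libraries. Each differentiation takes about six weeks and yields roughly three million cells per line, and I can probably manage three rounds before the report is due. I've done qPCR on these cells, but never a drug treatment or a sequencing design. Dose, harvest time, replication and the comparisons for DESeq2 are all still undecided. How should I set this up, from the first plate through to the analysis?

I'd run eight conditions in both lines across three differentiations, giving 48 libraries with differentiation as the replicate.

1. Order SR9238 now as your likely second inhibitor. Despite its inverse agonist label, BE1218 can recruit coactivator to LXRβ and partially activate the ABCA1 promoter in astrocytoma cells. It may not do so in microglia, but if it does, step 7 would discard real targets.

2. Pilot by qPCR on spare first-round cells before treating the rest. Test 0.1 and 1 µM of all five compounds, reading ABCA1 and ABCG1. Choose two inhibitors that lower them below DMSO. If basal activity is too low to tell, test against an agonist, but exclude any that induces on its own.

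3. Plate about 200,000 cells per well in 24-well plates, handling both lines together in identical medium.

4. Harvest DMSO and the four chosen compounds at 24 hours, plus DMSO, GW3965 and your better inhibitor at 6 hours to enrich for direct targets. Use the lowest fully effective dose, probably 1 µM or less, with 0.1% DMSO throughout.

5. Lyse in the well and freeze. Prepare all libraries together, aiming for RIN above 8 and 25 to 30 million stranded poly(A) reads each.

6. Check the PCA, then analyse each time separately in DESeq2 with ~ round + genotype + treatment + genotype:treatment, at an FDR of 0.05.

7. Call genes LXR-responsive when both agonists move them one way and the inhibitors the other, as T0901317 and GSK2033 have off-target effects. Keep agonist-only genes as a second tier.

Test APOE4 differences with the interaction term rather than by comparing gene lists. Three rounds will detect only large differences, so confirm the best by qPCR, ideally in another isogenic pair.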